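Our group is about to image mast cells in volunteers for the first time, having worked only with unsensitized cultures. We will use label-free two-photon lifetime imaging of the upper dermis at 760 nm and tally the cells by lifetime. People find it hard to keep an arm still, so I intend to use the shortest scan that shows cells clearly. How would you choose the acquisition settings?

The first cells to appear clearly will mostly have short lifetimes. Skin reverses what you know from culture, leaving long-lifetime cells only about 40% as bright as the others, so your shortest scan would tend to miss them.

Find some faint, long-lifetime cells in a test scan and let them determine both threshold and timing. With power fixed at a safe level, scan time = test time × photons needed / their binned photon count. Allow nearly threefold the bright cells' time. Revisit a few fields with slower scans and a lower cutoff, and keep those settings if the long-lifetime proportion increases.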